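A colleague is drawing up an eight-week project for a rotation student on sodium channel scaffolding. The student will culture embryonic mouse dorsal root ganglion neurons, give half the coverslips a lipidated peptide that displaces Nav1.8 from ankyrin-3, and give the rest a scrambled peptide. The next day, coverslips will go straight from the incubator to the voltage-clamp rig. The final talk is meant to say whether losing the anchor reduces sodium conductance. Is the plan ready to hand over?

In embryonic mouse sensory neurons, this peptide lowers sodium conductance by about a third after cAMP stimulation, yet causes no detectable fall without it. As written, the project could have the student patch well for eight weeks and wrongly conclude that the peptide fails. The likely explanation is that cAMP sends additional channels to the surface, where they need ankyrin-3 to avoid endocytosis.

The plan needs one more incubation. After 24 hours in 30 µM peptide, the student should apply 250 µM 8-Br-cAMP, a membrane-permeant analog, for 30 minutes at 37°C and then record straight away. Scrambled-peptide coverslips must get identical stimulation and be patched on the same day. The measurement is maximum conductance in whole-cell mode, with 500 nM tetrodotoxin in the bath so that mainly Nav1.8 current remains.

Have the student tabulate capacitance as well. It can run higher in stimulated, peptide-treated neurons, which would inflate a loss expressed per picofarad. Hand the project over with the stimulated comparison as its central experiment.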